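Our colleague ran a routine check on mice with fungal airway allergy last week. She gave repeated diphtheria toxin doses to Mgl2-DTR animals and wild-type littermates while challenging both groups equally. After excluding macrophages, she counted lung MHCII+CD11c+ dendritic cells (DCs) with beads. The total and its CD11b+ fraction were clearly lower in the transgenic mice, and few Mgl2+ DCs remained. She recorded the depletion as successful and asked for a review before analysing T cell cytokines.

Her reading is sound. Broad DC counts become unreliable when a CD11c-driven receptor is used for repeated depletion in inflamed lung. In that setting, CD64+ inflammatory DCs can increase enough to hold the totals level despite a real loss of conventional DCs.

Her receptor is driven by Mgl2. Depletion with this driver can lower total lung DC numbers during fungal allergy, and her totals did fall, along with the targeted cells. There is no concealed loss to explain and no need to repeat the experiment with a larger panel.

Her controls received the same challenge and toxin, and she used absolute counts, so the usual calculation applies. She should report 1 − (mean Mgl2-DTR count / mean wild-type count) for the gates she already has and show the values for individual animals. A partial fall in the total is expected because DCs lacking Mgl2 are not directly targeted.

The depletion check is approved, and she can proceed with the cytokine analysis as planned.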